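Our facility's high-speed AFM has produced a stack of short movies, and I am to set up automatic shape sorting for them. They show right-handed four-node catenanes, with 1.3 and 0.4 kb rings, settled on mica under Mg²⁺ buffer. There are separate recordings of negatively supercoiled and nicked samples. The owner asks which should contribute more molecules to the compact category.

I expect the nicked sample to, even though supercoiling compacts DNA in solution. Faster imaging still sees adsorbed molecules, which lose most plectonemic crossings with Mg²⁺. The right-handed link induces positive writhe that probably folds the nicked large ring, while negative supercoiling opposes folding. Evidence beyond this geometry and surface is lacking, so I'll check plectoneme loss with unlinked plasmids at our scan settings. Then I'll classify each catenane once by crossing regions and branches, keeping untraceable ones, and make sure the software never labels an open shape as relaxed.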